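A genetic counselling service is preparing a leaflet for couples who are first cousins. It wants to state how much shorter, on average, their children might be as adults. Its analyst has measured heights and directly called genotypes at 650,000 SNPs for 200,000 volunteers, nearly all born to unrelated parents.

**1. What is wrong with the usual regression on F_UNI?**

This frequency-based coefficient includes chance homozygosity at common markers, while the responsible recessives appear largely rare. Its slope retains only about var(F_ROH)/var(F_UNI) of the effect, so these outbred volunteers could yield an overly reassuring leaflet.

**2. How should the figure be calculated?**

Compute F_ROH, the genomic proportion in homozygous runs above 1.5 Mb. Regress height on it, age, sex and ten principal components, then multiply its slope by 0.0625.

**3. What needs checking first?**

Evidence is conflicting, so confirm that F_ROH carries most of the effect when both measures share one model.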